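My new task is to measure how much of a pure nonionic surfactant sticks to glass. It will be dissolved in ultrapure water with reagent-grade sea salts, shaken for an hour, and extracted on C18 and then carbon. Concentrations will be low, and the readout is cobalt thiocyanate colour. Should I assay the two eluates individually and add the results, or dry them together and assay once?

Reuniting fractions makes me pause, because one may carry something that upsets detection of the other's contents. In surfactant mixtures, anionics can mask cationics, and cationics can inflate this very nonionic assay.

Those errors require a second surfactant class, however. My bottles will hold only water, salts and one nonionic compound. Both cartridges will recover the same substance, so there is no useful separation to protect, and splitting would leave me with two weaker readings.

I'll dry the eluates together, redissolve them in a measured 4 mL of water and assay once, with my usual procedural blank and recovery standard.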